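Dear student,

Guide RNAs made from the U6 promoter mostly stay in the nucleus. Their partner, the RNA-cutting protein Cas13, can therefore sit in the cytoplasm with little to direct it, and a perfectly good guide sequence looks useless.

Similarly, in isolated leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably for want of a light-driven proton gradient. In both cases, manufacture succeeds and delivery fails. Now consider your project.

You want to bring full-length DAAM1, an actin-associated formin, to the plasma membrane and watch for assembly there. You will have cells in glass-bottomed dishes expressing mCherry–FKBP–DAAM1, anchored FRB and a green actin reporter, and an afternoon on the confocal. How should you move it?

DAAM1 is your stranded guide, and the actin network is probably where it is stranded. An hour of rapamycin alone brings little to the membrane, so you could dismiss a capable formin as inactive. Those other cases call for a new promoter or some light, but yours calls for briefly dismantling actin.

Record a baseline, then give 1 µM rapamycin together with 500 nM latrunculin A. Image every minute for about 15–20 minutes, until small actin foci appear and DAAM1 lines the membrane. Wash three times within three minutes in warm medium with the same rapamycin concentration and no latrunculin. Resume imaging at once, because regrowth starts within two to three minutes.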